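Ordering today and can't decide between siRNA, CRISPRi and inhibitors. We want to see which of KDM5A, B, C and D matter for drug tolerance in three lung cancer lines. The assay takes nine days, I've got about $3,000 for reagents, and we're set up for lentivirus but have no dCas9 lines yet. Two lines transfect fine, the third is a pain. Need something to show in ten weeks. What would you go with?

I'd go with siRNA plus one pan-KDM5 inhibitor. Building and validating three CRISPRi lines could eat most of your ten weeks, and inhibitors alone can't separate the paralogues.

- Check expression first. KDM5D is Y-linked, so skip it in lines lacking Y.
- Budget roughly $1,800 for four pools, a control and transfection reagent, $400 for inhibitor, and the rest for validation.
- Reverse transfect at 10 to 20 nM, repeat around day four, and check knockdown on days three and nine. Include an A plus B combination for redundancy.
- Titrate CPI-455 from about 5 to 25 µM in all three lines, confirming that H3K4me3 rises.

For the difficult line, use lentiviral shRNA with two hairpins per hit. Confirm hits with individual siRNAs, and include arms without your cancer drug to separate tolerance from growth effects.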